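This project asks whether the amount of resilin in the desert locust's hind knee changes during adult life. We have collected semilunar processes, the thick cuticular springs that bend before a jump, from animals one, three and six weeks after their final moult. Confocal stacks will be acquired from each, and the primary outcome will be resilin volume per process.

Blue autofluorescence will not define resilin, because 405 nm light also excites chitinous cuticle. We will stain overnight with Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100) and segment resilin at 488 nm excitation and 520–580 nm emission, above unstained background. Remaining voxels emitting at 410–465 nm under 405 nm excitation will count as cuticle. This nonspecific dye has been checked visually in froghoppers and planthoppers, so it needs revalidation in locusts. We will compare ages only if staining matches wide-field ultraviolet photographs taken beforehand.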